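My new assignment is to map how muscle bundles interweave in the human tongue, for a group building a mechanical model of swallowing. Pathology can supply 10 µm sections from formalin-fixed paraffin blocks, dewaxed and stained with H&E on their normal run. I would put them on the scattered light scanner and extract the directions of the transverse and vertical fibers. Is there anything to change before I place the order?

The routine is to dewax first and scan later, and the catch is that this can sacrifice a label-free map of brain gray matter. At least some thin human brain sections give gray matter orientations in paraffin, lose them after xylene, and may regain only part of them with staining. For that job I'd ask for the slides in wax.

These sections are human tongue muscle, though. Between 4 and 15 µm, that tissue gives similar orientations across preparation stages, paraffin included, provided the exposure is set for each sample. My 10 µm sections sit comfortably in that range. Intercepting them before the stainer would add handling for much the same map.

So my steps are the normal ones.

1. I'll request coronal sections, which put the transverse and vertical fibers largely in the plane of the slide, and ask for the dorsal side to be marked.
2. I'll have all the slides dewaxed and stained alike, so that I am comparing specimens at one stage.
3. I'll look them over in brightfield and mask tears, folds, glands and fat.
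4. For each slide, I'll find the brightest lighting angle and set the exposure a little below clipping. Then I'll hold it fixed for the whole rotation.
5. I'll pair up opposite peaks in each pixel's brightness curve and take the fiber axis at right angles to each pair. Where bundles cross, I'll allow for two pairs.
6. I'll overlay the directions on the H&E image and make sure they follow the visible bundles and not the knife lines.
7. I'll express the angles relative to the midline septum and export them by region for the modelers.

Nothing in the order needs changing. I'll take the routine H&E slides and scan them as they arrive.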